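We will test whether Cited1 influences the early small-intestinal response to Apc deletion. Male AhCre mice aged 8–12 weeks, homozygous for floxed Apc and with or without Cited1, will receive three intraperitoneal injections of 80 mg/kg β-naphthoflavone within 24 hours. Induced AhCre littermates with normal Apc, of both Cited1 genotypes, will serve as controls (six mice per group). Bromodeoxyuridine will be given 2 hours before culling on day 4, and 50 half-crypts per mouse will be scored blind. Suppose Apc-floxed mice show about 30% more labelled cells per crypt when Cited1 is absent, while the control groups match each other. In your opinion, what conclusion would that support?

The result would support the conclusion that Cited1 restrains the early proliferative response to Apc loss, with its absence increasing the number of S-phase cells per crypt. This assumes that the difference holds up statistically with the mouse as the unit, ideally as an interaction between the two genotypes.

The matching controls argue against a general effect of Cited1 on crypt proliferation, and they also received Cre induction. The two-hour pulse mainly marks cells synthesising DNA, and blind scoring of 50 half-crypts should give a stable mean for each animal.

Incomplete Apc deletion could dilute the response, but this AhCre regimen normally recombines nearly all of the small-intestinal crypt epithelium, and day 4 leaves little time for escaping cells to repopulate it. Both groups share the driver, floxed allele and dosing, so a few unrecombined cells would slightly soften the difference. Creating a 30% excess would take a large, genotype-specific gap in recombination, which there is no reason to expect. I would report that Cited1 deficiency enlarges the proliferating population in Apc-deficient crypts.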